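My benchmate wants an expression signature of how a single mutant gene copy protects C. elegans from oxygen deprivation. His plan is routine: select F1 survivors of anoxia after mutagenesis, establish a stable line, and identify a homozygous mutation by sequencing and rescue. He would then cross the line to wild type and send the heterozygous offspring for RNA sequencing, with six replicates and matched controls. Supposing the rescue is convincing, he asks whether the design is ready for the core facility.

The weak point is the assumption that those offspring will be protected as the founder was. In C. elegans, some pairs of recessive mutations allow survival on excess iodide when both are heterozygous, although neither does so alone. A stable line can end up with only one of the pair. Support for that loss comes from one isolate whose two mutations were closely linked, so under anoxia it is a possibility to plan for. He could obtain a sound rescue and still spend his budget profiling heterozygotes that have no protection.

He should sequence the earliest unbackcrossed stock and leave heterozygous variants on the candidate list. Next he should make the leading allele by CRISPR in a clean background and expose heterozygotes and homozygotes of the founder's sex to the original anoxia treatment. Protection confined to homozygotes means that he should seek a partner among the early variants and compare the double heterozygote with each single one.

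I recommend holding the RNA order until a reconstructed heterozygous genotype survives anoxia, and then profiling that genotype.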